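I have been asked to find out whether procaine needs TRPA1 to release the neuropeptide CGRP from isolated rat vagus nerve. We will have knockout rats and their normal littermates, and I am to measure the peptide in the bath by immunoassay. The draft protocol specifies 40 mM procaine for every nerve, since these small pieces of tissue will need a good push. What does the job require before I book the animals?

First I need to know that my dose can reveal a missing channel. I am thinking of lidocaine on mouse sciatic nerve, where 10 mM makes loss of TRPA1 or TRPV1 obvious, yet 30 mM leaves even double knockouts looking normal. The stronger solution releases CGRP without either channel, and it somehow lowers wild-type release as well. Procaine might do something similar in rat vagus, in which case matching genotypes at 40 mM would lead me to dismiss TRPA1 wrongly.

I can't simply borrow 10 mM, because I am changing the drug, the species and the nerve. I'll try vehicle and 2.5, 5, 10, 20 and 40 mM on both genotypes, all at pH 7.4. Each nerve gets one timed exposure, and I'll subtract its own baseline. A falling littermate response or a rising knockout response will make me wary of the upper doses.

I'll book animals for that pilot first, and run the main comparison at whichever concentration, if any, most clearly separates knockouts from littermates.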